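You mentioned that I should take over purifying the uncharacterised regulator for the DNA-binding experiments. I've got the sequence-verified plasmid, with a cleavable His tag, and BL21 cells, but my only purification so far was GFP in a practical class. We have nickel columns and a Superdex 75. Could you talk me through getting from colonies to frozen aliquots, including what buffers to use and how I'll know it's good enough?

Start with a 1 litre trial, checking first that your strain is BL21(DE3) if the plasmid uses a T7 promoter. Dilute an overnight culture 1:100 into LB with antibiotic, grow at 37 °C to OD600 0.6, then induce with 0.3 mM IPTG overnight at 18 °C.

Sonicate on ice in 50 mM HEPES pH 7.5, 500 mM NaCl, 5% glycerol, 0.5 mM TCEP and 20 mM imidazole, plus EDTA-free protease inhibitors. Spin at 20,000 g for 30 minutes, keeping gel samples throughout. If it's mostly insoluble, try an MBP fusion.

Load the supernatant onto nickel, wash with 1 M NaCl in that buffer to strip DNA, and elute with 300 mM imidazole. Add your protease (1:50 by mass for TEV), dialyse overnight at 4 °C into imidazole-free buffer, then pass over nickel with 20 mM imidazole, collecting the flow-through.

Concentrate and run the Superdex 75 in 20 mM HEPES pH 7.5, 200 mM NaCl, 5% glycerol and 0.5 mM TCEP. Flash-freeze 20 µl aliquots at 1 to 5 mg/ml and store at −80 °C.

You want about 95% purity on a gel, one symmetrical peak clear of the void (often a dimer), and A260/A280 near 0.6. Above 0.8 suggests nucleic acid, which a heparin column should remove. Finally, check that a thawed aliquot stays soluble in assay buffer.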